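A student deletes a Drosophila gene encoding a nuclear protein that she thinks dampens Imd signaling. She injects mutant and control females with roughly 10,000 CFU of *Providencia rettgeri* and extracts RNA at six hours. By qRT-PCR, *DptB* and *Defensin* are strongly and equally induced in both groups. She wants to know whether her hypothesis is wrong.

**Does *DptB* refute her hypothesis?**

No. Under this challenge, Diptericins can look entirely normal despite a missing inhibitor. She should compare *Attacin D*, which can climb further, against infected controls.

**Why might *Defensin* also look normal?**

Its inputs vary by stimulus. It needs only Imd with *Listeria*, but Toll contributes with *P. rettgeri*, potentially concealing repressors of Relish-only transcription. Here *AttD* depends solely on Imd.

**How should she verify her readout?**

Since findings differ between laboratories, she should confirm that *AttD* overshoots wild type in identically infected *pirk* mutants.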